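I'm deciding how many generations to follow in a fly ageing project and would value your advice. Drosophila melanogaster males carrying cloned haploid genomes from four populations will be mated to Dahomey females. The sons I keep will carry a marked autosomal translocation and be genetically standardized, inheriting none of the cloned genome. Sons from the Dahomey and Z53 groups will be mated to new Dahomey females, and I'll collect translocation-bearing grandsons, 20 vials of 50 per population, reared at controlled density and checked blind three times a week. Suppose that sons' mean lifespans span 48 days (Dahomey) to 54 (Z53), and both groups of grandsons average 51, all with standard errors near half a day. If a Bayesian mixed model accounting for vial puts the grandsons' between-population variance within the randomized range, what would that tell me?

A null result in grandsons is informative only if their fathers had a difference to pass on, so start with whether you picked two populations that really differ. Your sons are six days apart, with a standard error on the difference of about 0.7 days. Choosing the extremes of four populations can exaggerate a gap, but hardly one of more than eight standard errors. There is a clear paternal effect to follow.

The other concern is sensitivity. A variance estimated from just two populations is poorly determined and depends on the prior, so falling within the randomized range would say little alone. Your means are more informative. Provided the standard errors include vial variation, the grandsons' difference is zero with a 95% interval of roughly 1.4 days either way. Full persistence would give six days and halving would give three, and both are clearly excluded. Persistence at a quarter of the original size is borderline, and anything smaller could be missed.

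The cross supports that comparison. Neither generation carries the cloned genome, both groups of sons are mated to the same female stock, and the grandsons share the translocation and rearing density. Their landing at 51 days, midway between the sons, needs no special explanation, because absolute lifespan shifts between cohorts and the useful comparison is within each generation.

You could conclude that the paternal effect on lifespan is substantial in sons and is lost, or reduced to less than about a quarter, in grandsons through the male line. That applies to Dahomey versus Z53 under these conditions, and it does not identify the mechanism. Report the grandsons' difference and its interval alongside the randomization result. I would follow sons and grandsons and stop there, as this outcome gives little reason to rear great-grandsons.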